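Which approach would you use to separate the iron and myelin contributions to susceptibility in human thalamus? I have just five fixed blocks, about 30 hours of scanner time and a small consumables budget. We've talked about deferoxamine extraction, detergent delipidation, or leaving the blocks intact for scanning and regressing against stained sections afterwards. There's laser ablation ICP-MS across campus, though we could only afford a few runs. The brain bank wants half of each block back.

I'd scan the blocks intact and regress against stained sections, using ICP-MS to calibrate the iron stain. This leaves the bank's halves untreated and suits your budget.

- Wash the blocks in PBS for several days, remove bubbles and scan in perfluoropolyether at a stable temperature.
- Allow four hours for setup, four per block and six in reserve. Acquire multi-echo gradient echo at about 0.2 to 0.3 mm for QSM and R2*, keeping orientation consistent because myelin susceptibility is anisotropic.
- Section your halves at several levels, taking blockface photographs for registration. Stain adjacent sections with DAB-enhanced Perls and Luxol fast blue, each in one batch.
- Spend the ICP-MS runs on two or three unstained sections spanning the iron range.
- Fit susceptibility against iron and myelin together, with an intercept per block, and validate by leaving out one block at a time. Include pulvinar and bordering white matter to help distinguish their effects.

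If iron and myelin prove too correlated to separate, use the reserve hours to scan a retained slab before and after deferoxamine, alongside a buffer-only control. Extraction can take weeks and be incomplete, so confirm it histologically.

I'd skip detergent, which can also remove iron and swell the tissue, diluting what remains, so the contrast lost can't all be attributed to myelin. If you do try it, measure volume and scan both in PBS and after shrinking the slab back in 47.5% 2,2′-thiodiethanol. Some relaxation contrast may return, though the solvent itself may contribute and the effect on susceptibility is uncertain.

Ask whether the bank's halves can be scanned before return, and get fixation times, since prolonged formalin storage can alter iron.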